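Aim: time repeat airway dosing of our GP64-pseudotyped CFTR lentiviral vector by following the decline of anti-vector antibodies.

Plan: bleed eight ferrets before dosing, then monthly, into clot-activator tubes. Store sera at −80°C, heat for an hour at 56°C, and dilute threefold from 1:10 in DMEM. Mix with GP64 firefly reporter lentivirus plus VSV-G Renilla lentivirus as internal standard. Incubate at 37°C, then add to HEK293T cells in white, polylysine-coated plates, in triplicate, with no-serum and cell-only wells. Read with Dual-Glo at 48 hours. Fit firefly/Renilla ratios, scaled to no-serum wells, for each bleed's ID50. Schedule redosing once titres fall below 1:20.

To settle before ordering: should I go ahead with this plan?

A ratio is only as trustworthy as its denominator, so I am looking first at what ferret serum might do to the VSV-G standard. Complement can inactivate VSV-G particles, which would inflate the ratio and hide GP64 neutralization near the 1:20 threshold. An hour at 56°C should remove complement, but is that the only inhibitor in this species? General principles cannot say. It has been observed experimentally that ferret sera can still neutralize VSV-G pseudotypes after heating, with no history of VSV exposure. The observations are few, and the responsible factor is unidentified.

Here the decision rests on the 1:10 and 1:30 wells, where such inhibition would be greatest. Lost Renilla signal would pull the fitted ID50 down, and a ferret could be redosed while it still neutralizes the vector.

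I would change the standard before ordering, using RdPro, a modified RD114 envelope that seems to escape this inhibition. I would then verify with several pre-dose and early immune sera that Renilla alone stays near 100% of the no-serum signal at every dilution, especially 1:10, before fitting any ratios.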